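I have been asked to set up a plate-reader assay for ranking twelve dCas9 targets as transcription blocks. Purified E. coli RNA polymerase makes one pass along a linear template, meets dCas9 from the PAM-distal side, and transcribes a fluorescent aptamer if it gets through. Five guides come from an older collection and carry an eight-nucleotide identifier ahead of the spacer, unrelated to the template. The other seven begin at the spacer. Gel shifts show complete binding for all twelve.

If I run these as they are, I may end up ranking guide formats. Polymerase coming from this side rezips the DNA bubble and displaces the guide from its 5′ end. An unpaired identifier sits exactly there, and I should expect it to raise read-through, probably by helping the RNA start peeling off the DNA. Complete binding beforehand does not prevent that eviction, whichever instrument reads the outcome.

So I will remake those five guides without identifiers. I will normalize each signal to the same template without dCas9, after subtracting background, and keep reaction time and GreB identical across wells. A run-off gel will confirm that fluorescence tracks full-length RNA.

The evidence on tails is thin, so I will also run one old guide beside its trimmed version to measure the penalty. With that target reversed, both should give almost no read-through.

If the best target still leaks too much, I will add a five- to seven-nucleotide inverted repeat that pairs with the displaced DNA strand and bridges the bubble. I will test it against both plain and unpaired-tail versions.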